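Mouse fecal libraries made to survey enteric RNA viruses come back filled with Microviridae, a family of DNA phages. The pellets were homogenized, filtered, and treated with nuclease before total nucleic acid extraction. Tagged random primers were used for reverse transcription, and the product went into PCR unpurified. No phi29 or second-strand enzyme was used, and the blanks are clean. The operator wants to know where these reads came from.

The likely source is the sample itself. This protocol can amplify single-stranded DNA until it dominates as heavily as with phi29, probably because reverse transcriptase copies it and residual primer tags the other end. Estimate the upper limit of carryover as primer concentration × transferred volume ÷ PCR volume. A few tenths of a micromolar is enough to prime. Omitting phi29 does not make the read share a true abundance, so measure the phages by quantitative PCR before amplification. Findings differ between labs and may not extend to mice, so test a split reaction with and without primer cleanup.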